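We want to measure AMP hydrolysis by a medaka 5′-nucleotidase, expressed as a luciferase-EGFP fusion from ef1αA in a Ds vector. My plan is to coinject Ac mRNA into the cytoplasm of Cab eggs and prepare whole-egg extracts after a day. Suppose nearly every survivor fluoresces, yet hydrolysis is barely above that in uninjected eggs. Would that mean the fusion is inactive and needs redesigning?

That result could simply mean that you have too little enzyme. Most survivors fluoresce even when yield is poor, so a dish of green eggs doesn't establish that production is adequate.

Try yolk injection before recloning. For luciferase-EGFP alone, the ef1αA plasmid with Ac mRNA gives about 3.5 times the activity in one-day Cab lysates when placed in the yolk instead of the cytoplasm. Yolk injection can also produce active medaka 5′-nucleotidase fusions, although the size of any gain for yours needs measuring.

Prepare 10 ng/µL plasmid with 100 ng/µL Ac mRNA. Divide a one-cell clutch in three, injecting 2–4 nL into the yolk in one group and the same volume into the cytoplasm in another. Leave the third uninjected to measure the eggs' own AMP hydrolysis. After one day at 28°C, lyse the fluorescent eggs whole, alongside the controls.

Subtract background and express hydrolysis per egg injected, which allows for somewhat lower survival after yolk injection. Repeat on a few clutches. If either site gives a usable signal, keep the construct and produce your enzyme by the higher-yielding route.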